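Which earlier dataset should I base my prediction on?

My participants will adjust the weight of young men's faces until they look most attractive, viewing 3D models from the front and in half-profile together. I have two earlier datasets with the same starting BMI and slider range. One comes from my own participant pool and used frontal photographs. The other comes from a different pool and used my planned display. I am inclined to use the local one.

Matching on participants is the customary choice, but it matches the smaller influence. Use the other dataset. Changing raters, or the men used to build the transform, tends to move the mean by a couple of tenths of a BMI unit or less. Two-view 3D runs roughly one and a half units heavier than photographs, enough to remove apparent slimming from BMI 22. The evidence covers only a few young white male faces, so have some participants adjust both formats in randomized blocks and average their paired differences.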